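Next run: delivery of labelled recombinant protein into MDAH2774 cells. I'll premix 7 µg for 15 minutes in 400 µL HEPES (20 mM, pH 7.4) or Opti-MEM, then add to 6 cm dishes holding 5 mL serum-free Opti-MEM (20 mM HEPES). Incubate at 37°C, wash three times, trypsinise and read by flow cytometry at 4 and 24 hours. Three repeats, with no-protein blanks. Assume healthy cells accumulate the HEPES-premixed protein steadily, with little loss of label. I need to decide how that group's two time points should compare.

Your two time points differ in how long the cells spend in the medium as well as with the protein, so I first considered whether HEPES injury could build up and let label leak in. The concentrations argue against it. Adding 400 µL of 20 mM HEPES to 5 mL of medium already containing 20 mM leaves it at 20 mM, a routine culture level. If the premix is just buffer in water, it lowers osmolarity by roughly 7%, which cells readily tolerate. Injury would have to affect a sizeable share of your gated cells to drive the result, and neither change is likely to do that.

The later cells also have longer to divide or change their autofluorescence without serum. Blanks harvested at each time point handle the background shift. Division does not cancel, because it shares label between daughters, but you have six times the exposure and probably no more than one doubling in serum-free medium. Even halving the signal per cell would leave roughly a threefold rise.

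You should expect the HEPES-premixed group to be clearly brighter at 24 hours than at 4 hours. Compare median fluorescence of intact single cells at identical settings, after subtracting each time-matched blank. A rise of roughly three- to sixfold is reasonable if uptake stays steady, with sixfold requiring a constant rate and negligible division. The percentage of positive cells should also rise unless it is already near its ceiling at 4 hours, so intensity is the better measure.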